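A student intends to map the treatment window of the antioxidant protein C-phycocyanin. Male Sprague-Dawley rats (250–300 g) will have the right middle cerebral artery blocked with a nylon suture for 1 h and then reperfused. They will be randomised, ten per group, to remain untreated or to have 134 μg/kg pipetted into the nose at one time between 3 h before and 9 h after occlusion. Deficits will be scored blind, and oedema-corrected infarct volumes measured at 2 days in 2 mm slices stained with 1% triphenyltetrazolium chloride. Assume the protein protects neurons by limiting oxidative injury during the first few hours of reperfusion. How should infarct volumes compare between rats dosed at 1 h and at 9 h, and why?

Counting from the onset of occlusion, the 1 h dose arrives as reperfusion begins, whereas the 9 h dose comes eight hours into it. Nasal delivery takes time and is inefficient for a large protein, but that delay applies to both groups. It would have to consume most of the first few hours to remove the early advantage, and your assumption implies that enough protein arrives in time.

Tetrazolium staining relies on living tissue reducing the dye to red formazan while dead tissue stays pale. A blue, redox-active protein could in principle interfere, but each rat receives only about 35 to 40 μg, of which a small fraction reaches the brain. Two days later, that is far too little to colour an infarct or rival tissue dehydrogenases. Infarcts in adult rats are also well demarcated by then, so the method suits this material.

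The groups could also differ physiologically, since the 1 h dose may be given under the anaesthetic used for suture withdrawal, while the 9 h dose needs restraint or another brief anaesthetic. Blood gases, pH and glucose do affect infarct size, but it would take a substantial, sustained disturbance to mimic or cancel useful protection. The surgery is the same in all the randomised groups, and a small nasal volume is unlikely to cause such a disturbance. Keeping anaesthetic duration and body temperature consistent, and recording gases and glucose, is a reasonable check.

Rats dosed at 1 h should therefore have smaller oedema-corrected infarcts than those dosed at 9 h, probably with milder deficits. The early dose is present while oxidative injury is developing and the penumbra, especially the cortex, can still be saved, although the striatal core may be lost regardless. By 9 h, most of that injury has happened, so volumes should be close to those of untreated rats, with at most a small benefit.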